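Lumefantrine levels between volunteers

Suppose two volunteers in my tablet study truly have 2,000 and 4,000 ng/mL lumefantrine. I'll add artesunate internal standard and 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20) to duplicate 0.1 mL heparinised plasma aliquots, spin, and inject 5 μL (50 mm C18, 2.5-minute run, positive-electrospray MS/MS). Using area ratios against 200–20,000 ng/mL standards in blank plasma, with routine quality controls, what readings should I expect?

If these readings were wrong despite passing quality controls, the likeliest culprit would be ionisation. Standards and controls made in one blank plasma cannot reveal how each volunteer's plasma behaves. Precipitation leaves phospholipids behind, a short run may not separate them from lumefantrine, and artesunate is too different chemically to correct reliably for any suppression.

However, you dilute the plasma about nineteenfold, so each injection contains only about 0.26 μL of it. Your samples will be roughly 105 and 210 ng/mL in the extract, ten and twenty times the lowest standard. Suppression shared with the calibration plasma cancels, leaving only differences between donors. To erase the twofold gap, one donor's analyte-to-internal-standard response would have to be half the other's. At this loading, my rough expectation is a difference of several percent to perhaps 15%, unless a sample is grossly lipaemic or haemolysed. Spiking each volunteer's predose plasma would check this directly.

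Artesunate could also hydrolyse in heparinised plasma, and uneven loss would inflate some ratios. That needs time in contact with active esterases, though, and promptly adding the acidified solvent largely stops it.

I would expect readings close to 2,000 and 4,000 ng/mL, roughly 1,700–2,300 and 3,400–4,600, with the approximately twofold difference preserved.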